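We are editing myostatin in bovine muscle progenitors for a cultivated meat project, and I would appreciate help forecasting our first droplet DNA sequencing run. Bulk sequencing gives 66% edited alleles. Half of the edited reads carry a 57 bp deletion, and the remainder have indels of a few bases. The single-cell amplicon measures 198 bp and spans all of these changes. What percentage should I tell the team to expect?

A quick answer of 66% could be double what the run reports. Spanning an edit does not guarantee detecting it, because short droplet amplicons can lose deletions exceeding about 40 bp. Your deletion shrinks the product to 141 bp, below the approximate 170 bp caution line.

Remove the long-deletion share from your forecast: 66% × (1 − 0.5) = 33% reported editing. Treat that as provisional, since the effect is not well established. Before scaling up, sequence one batch both ways and compare deletion lengths. Return to 66% if the 57 bp allele is properly represented.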